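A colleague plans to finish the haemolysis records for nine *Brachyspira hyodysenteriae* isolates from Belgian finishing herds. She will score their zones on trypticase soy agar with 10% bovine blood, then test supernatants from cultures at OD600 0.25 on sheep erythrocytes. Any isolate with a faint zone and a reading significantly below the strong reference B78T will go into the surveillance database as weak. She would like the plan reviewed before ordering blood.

Each supernatant reading comes from a culture stopped at one density, and it describes activity at that density. A *B. hyodysenteriae* isolate can give a faint zone, fall below B78T at OD600 0.25, and still match B78T at 0.55. Her two tests could therefore agree while hiding a difference among her nine isolates.

She should add a harvest at OD600 0.55 ± 0.05, with B78T and a known weak strain grown equally dense, especially for isolates outside the main European weak subclade. Only those below B78T at both densities should be entered as simply weak.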